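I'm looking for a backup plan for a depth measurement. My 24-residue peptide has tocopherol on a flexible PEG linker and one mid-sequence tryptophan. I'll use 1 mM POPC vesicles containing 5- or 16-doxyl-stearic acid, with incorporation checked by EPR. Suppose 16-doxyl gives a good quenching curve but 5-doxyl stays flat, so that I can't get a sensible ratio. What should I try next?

Most people would suspect that the 5-doxyl never entered the membrane, but your EPR check covers that. Think instead about the curve that looks good. It comes from a sensor on a swinging arm, and such a sensor registers whatever it can reach, however far from its resting place. The 16-doxyl group probably reaches the interface, so trusting it could sink your residue 1–2 nm below its true position.

A water-exposed tryptophan on an anchored peptide can give just your pattern, although the flat 5-doxyl curve isn't fully understood. There is no depth to extract from it.

Switch to acrylamide, exciting at 290 nm, and compare quenching constants in buffer and vesicles, with untagged peptide as a control. Keeping about 60% or more fits a surface location. Compare spectra too: burial usually shifts emission to the blue, whereas a red shift or a peak near 350 nm favours exposure. Free peptide would pass both tests, so show binding with di-8-ANEPPS-labelled vesicles before placing the tryptophan at the headgroups.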